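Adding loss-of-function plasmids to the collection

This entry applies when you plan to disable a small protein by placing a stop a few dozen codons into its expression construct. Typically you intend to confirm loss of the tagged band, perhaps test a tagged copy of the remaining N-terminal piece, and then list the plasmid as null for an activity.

1. Keep the exact allele, with its peptide unfused and downstream sequence intact. Activity can survive despite a missing band and an inactive tagged fragment, as with plasmid-expressed Puumala virus NSs stopped at codon 21. This step holds whether tagging or missing sequence explains the fragment's failure.
2. Build a matched codon 2 stop as a no-product baseline, and blot it to catch products of downstream starts.
3. Assay both beside wild type and empty vector, with independent repeats, to compare their activities directly.
4. List your allele as null only if it matches the no-product baseline.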